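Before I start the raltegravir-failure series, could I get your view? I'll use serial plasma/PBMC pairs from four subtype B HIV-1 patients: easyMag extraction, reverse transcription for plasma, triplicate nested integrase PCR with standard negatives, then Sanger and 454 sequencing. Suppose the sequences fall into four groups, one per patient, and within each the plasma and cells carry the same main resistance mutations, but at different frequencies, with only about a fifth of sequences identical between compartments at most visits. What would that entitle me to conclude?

Plasma RNA reflects virus being made now, whereas PBMC DNA also holds older and defective genomes, so it tends to lag under drug selection. Nested PCR amplifies stray template readily, so could a mix-up be creating the differences? Another patient's virus would cluster with that patient, and your sequences stay in their own four groups across compartments and visits, so that explanation fails. The exact one-fifth overlap will depend on depth and error filtering. You could conclude that, in these four patients, plasma and cells hold related but distinct populations, sharing the main resistance mutations in different proportions. That fits slower turnover of cellular DNA, and means neither sample is a quantitative substitute for the other.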